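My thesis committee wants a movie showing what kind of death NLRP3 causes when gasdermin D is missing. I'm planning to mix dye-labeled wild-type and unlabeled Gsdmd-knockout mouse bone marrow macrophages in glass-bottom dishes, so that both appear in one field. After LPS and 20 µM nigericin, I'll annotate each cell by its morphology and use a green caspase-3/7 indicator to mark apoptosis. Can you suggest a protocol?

Make 5 mM ATP your default stimulus. With nigericin, neighbors of both genotypes can swell alike, even though the knockouts have activated apoptotic caspases. ATP makes the knockouts contract and fragment. Also, green cannot stand for apoptosis, because your pyroptotic wild-type cells will turn green too.

Published experience differs between labs, so rehearse with each trigger, keeping the genotypes in separate dishes at first. Give 100 ng/mL LPS at minus three hours, then indicator and 0.1 µg/mL propidium iodide at minus two. Film from time zero for several hours. Include LPS-only dishes, and ATP dishes with an NLRP3 blocker to reveal blebbing caused by ATP itself. Green appearing well before red strengthens an apoptotic reading.

If nothing turns green, check priming and detection. Nigericin is fine if knockouts contract and turn green long before red. If green knockouts swell with nigericin but contract with ATP, and the blocker prevents lasting fragmentation, film with ATP and name it in the caption. For any other outcome, leave out morphology-based labels.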